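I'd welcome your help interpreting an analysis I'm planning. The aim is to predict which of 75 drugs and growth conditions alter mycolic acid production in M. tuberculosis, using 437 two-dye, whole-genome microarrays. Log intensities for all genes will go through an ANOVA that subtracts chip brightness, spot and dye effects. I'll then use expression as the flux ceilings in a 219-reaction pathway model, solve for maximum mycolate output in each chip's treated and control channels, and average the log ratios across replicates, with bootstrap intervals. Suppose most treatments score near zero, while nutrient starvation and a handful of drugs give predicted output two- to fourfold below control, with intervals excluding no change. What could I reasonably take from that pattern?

Your hits correspond to shifts of 1–2 log2 units, so I would first ask whether normalisation could produce that much. Chip and dye corrections estimated from roughly 4,000 genes are barely influenced by this pathway's genes, and residual biases are more plausibly a few tenths of a unit. They could reorder marginal hits, but are unlikely to create your strongest ones, particularly with most treatments near zero. The corrections do remove any genome-wide fall in RNA, so the starvation score is relative to the remaining transcriptome.

Timing limits the interpretation more. Transcripts turn over in minutes to tens of minutes, whereas enzymes can persist through a doubling time of roughly a day. A fourfold transcript drop after a few hours therefore need not mean a fourfold flux drop. Conversely, a drug can block an enzyme while inducing its gene, as isoniazid induces FAS-II genes, so a near-zero score does not clear it.

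You could reasonably conclude that these treatments reproducibly lower expression of steps limiting mycolate output in your model, making them good candidates for reduced synthesis. Starvation fits that reading and shows that a general growth shutdown can score without direct pathway inhibition. Test the drugs by labelled acetate incorporation into mycolates versus other lipids, alongside a comparably growth-inhibited control.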